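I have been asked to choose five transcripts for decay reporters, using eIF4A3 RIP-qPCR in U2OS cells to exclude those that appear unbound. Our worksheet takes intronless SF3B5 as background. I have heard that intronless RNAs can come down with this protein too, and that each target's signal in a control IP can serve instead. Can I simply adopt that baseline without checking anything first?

I can add the control IP straight away, but the switch needs a check. Human intronless RNAs do collectively crosslink to eIF4A3 above control, and an enriched reference shrinks every target's score. Still, laboratories disagree, and SF3B5 can look negative, so our error might be trivial. I'll measure it in input, specific IP and matched control IP from three cultures. If it exceeds control, each target's own control recovery is the first replacement to try before choosing reporters. If it matches control, I'll choose the five with the existing worksheet.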